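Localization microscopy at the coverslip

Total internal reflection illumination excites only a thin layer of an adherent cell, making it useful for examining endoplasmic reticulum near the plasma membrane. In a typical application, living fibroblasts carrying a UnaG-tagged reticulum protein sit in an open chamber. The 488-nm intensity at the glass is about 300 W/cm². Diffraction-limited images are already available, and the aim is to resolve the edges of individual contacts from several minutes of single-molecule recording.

Supply bilirubin together with an oxygen scavenger. Use 0.3 µM bilirubin, 560 µg/mL glucose oxidase and 400 µg/mL catalase, freshly added to phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose. A thin excitation field leaves the photochemistry unchanged: in air, bound bilirubin oxidizes so quickly that many flashes escape detection. Scavenging lengthens them about fivefold and increases their photon yield, while fresh bilirubin sustains blinking. The buffer also limits light damage. Because that protection is documented only for one cell line under epi-illumination, monitor intracellular movement and survival afterwards.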